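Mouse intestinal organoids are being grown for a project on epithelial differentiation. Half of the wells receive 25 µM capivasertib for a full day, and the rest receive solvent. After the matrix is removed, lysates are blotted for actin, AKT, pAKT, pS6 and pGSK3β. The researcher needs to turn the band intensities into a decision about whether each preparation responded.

A band's intensity reflects both the amount loaded and the target's abundance, and lengthy ATP-competitive inhibition can reduce AKT's abundance. A weaker AKT band therefore cannot establish a faulty preparation.

Dividing by actin cancels loading, so F = (band/actin with drug)/(band/actin with solvent) isolates the biological change. Inhibition predicts F below one for pS6 and pGSK3β, whether or not AKT is lost. Hence, accept evenly loaded preparations whose downstream F values fall below pilot-derived limits, allowing lower AKT without demanding it. For pAKT, F usually exceeds one, but exceptions exist, so let the pilot determine its direction.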